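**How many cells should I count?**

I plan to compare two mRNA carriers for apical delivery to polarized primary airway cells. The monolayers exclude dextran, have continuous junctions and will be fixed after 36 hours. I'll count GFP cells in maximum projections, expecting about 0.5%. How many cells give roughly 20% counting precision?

**Best answer**

Projections treat overlap as membership, and a method that can't separate neighbours assigns one's signal to the other. Vesicles pelleted from infected cultures similarly get credited with RNA from virus particles collected alongside them. Your extra signal could come from unpolarized cells lying on the sheet, so the obvious answer, 20,000 cells, may give a precise overestimate.

Such cells can sit on perfectly sealed monolayers, so don't just score the top slice either. Keep the confocal stacks, inspect positives in XZ and YZ, and count integrated and overlying cells separately. Aim for about 100 integrated positives per carrier, which means 100,000 integrated cells if their rate is 0.1%. Budget also for unexposed inserts, earlier fixations and apical washes, because overlying positives may be real deliveries that the sheet later expelled.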